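Why should trying harder give less? I've been reading about microbes engineered to convert an acid to an alcohol by way of an aldehyde. Choosing the fastest aldehyde-making enzyme seems obvious, yet a slow one can produce more in a fermenter, possibly because the cells suffer less aldehyde damage.

Then there are polymers joined by diaminopropane, a linker with two reactive ends. Beyond roughly equal proportions of reacting groups, extra linker lowers the softening temperature, probably by forming rings where bridges should be. I see no common mechanism, only a yield curve that rises and falls.

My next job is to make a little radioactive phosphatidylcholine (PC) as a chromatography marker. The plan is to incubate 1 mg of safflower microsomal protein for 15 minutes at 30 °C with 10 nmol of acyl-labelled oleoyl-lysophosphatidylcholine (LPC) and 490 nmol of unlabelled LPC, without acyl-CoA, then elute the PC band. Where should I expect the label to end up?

This recipe also assumes that more input means more output, so it could lie on the falling side of the curve. The unlabelled LPC is my fast enzyme or surplus linker. The analogies can't name the unwanted product, but limited evidence in safflower points to free fatty acid, for reasons unknown. I could lose most of the converted label that way.

I'll measure the batch's own LPC, expecting about 14 nmol/mg, and keep my addition at or just under it. That probably means using the 10 nmol of label alone. Roughly three quarters of the product label should then pass through transacylation, although about a third of that may appear in diacylglycerol, probably made from PC. I'll count both bands to judge conversion, elute only PC, and calculate amounts using 10/24 of the stock specific activity if the pool is indeed 14 nmol.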